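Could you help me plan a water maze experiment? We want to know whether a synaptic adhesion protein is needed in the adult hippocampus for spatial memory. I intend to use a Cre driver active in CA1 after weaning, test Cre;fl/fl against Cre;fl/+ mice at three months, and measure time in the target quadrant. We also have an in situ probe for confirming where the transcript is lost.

Add Cre-negative fl/fl and fl/+ littermates to the maze, and stain hippocampi from all four genotypes for the protein. Your current comparison could mistake a lifelong, body-wide shortage for an adult CA1 requirement. In at least one mouse line, floxed Lhx5, the brain develops null-like defects without Cre while the in situ signal persists, so your probe cannot settle this.

If Cre-negative homozygotes stain and remember normally, attribute a Cre;fl/fl deficit to the recombined cells. If they perform as poorly as the conditional mutants, leave "adult hippocampus" out of your conclusion.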